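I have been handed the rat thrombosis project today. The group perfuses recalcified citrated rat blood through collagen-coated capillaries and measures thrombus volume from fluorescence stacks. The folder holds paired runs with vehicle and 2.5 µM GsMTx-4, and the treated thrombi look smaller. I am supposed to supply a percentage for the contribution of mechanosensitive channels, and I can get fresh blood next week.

I cannot take that percentage from the existing pairs. In human platelets, this dose also suppresses calcium responses through P2X1 by around 40%, and that ATP-gated channel promotes thrombus growth in whole blood. If rats are similar, I could be counting lost ATP signalling as mechanosensing. Above all, I need to measure what GsMTx-4 does once P2X1 is completely blocked.

I should not assume the doses transfer between species. I will load washed rat platelets with Fura-2, include external calcium and 0.32 U/mL apyrase to prevent desensitisation, and stimulate with 10 µM α,β-methylene ATP. I need a clear response that disappears with 1 µM NF449. Trying 2.5 µM GsMTx-4 alongside will show how large the side effect is in rats.

Next I will divide each animal's blood four ways, keeping solvent equal: vehicle (C), 2.5 µM GsMTx-4 (G), 1 µM NF449 (N), and the combination (NG). Thirty seconds with the peptide before perfusion should suffice.

My main figure for each rat will be 100 × (1 − NG/N), the percentage of volume lost with P2X1 already silenced. Beside it I will put 100 × (N − NG)/C, which scales that loss to untreated volume, and I will label both denominators. I must not call the gap from the old estimate purely off-target, since the pathways may overlap and NF449 leaves less thrombus to inhibit.

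If NG falls below N, the peptide does something beyond P2X1. If N equals C, I will look for desensitised receptors or failed antagonist, particularly as we collect into citrate. I will also run collagen-induced aggregation in stirred suspensions, which should be spared if the effect depends on shear.

My report will call this the P2X1-independent, GsMTx-4-sensitive component. Without genetic evidence, Piezo1 stays a candidate.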